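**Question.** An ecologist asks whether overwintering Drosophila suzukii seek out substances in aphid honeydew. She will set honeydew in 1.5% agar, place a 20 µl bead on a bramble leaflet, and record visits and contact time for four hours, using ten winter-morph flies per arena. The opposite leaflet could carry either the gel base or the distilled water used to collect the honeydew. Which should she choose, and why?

**Model answer.** The substance of interest reaches the animals in a carrier. Means of delivery are seldom inert, and unless the control receives them too, their contribution is added to that of the substance. Plant breeders meet this when they shake stem pieces in a solution of a chromosome-doubling drug. Some shoots can double with only the solvent and shaking, possibly through stress, so the drug is responsible only for the excess.

Here honeydew takes the place of the drug, and the bead is the handling. These flies visit plain agar several times as often as water and stay far longer, although whether they respond to appearance, moisture or odour is unknown. A comparison with water could therefore suggest that they seek honeydew in winter even if they are indifferent to it. Scoring only the period before the water dries may not remove the bias.

She should choose the gel base. Each honeydew bead should face 20 µl of the same agar, free of sugar, dye and preservative, after a fly-free check that both remain raised for four hours. Sides should be randomised and drinking water offered separately. Additional arenas should pair agar with water, to measure the response to the carrier. Because visits to agar depend on what lies beside it, she must keep those pairings apart, and base her conclusion on the honeydew-to-agar ratio within arenas.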